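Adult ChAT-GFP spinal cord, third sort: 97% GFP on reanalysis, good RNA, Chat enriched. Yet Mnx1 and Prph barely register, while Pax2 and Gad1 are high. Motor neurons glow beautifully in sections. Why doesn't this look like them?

You are probably sorting cholinergic interneurons. Adult motor neurons are large and rarely survive dissociation and sorting, while smaller ChAT neurons do. Those in the dorsal horn are largely GABAergic and express Pax2 and Gad1, which fits your profile. Reanalysis only confirms that the survivors are green.

Your strainer or scatter gates may also exclude any surviving motor neurons. I'd proceed in this order:

1. Inspect the suspension before and after filtering for GFP somata roughly 30 to 50 µm across. If they are already missing, changing the sort won't help. Staining your sections for Pax2 should reveal the small GFP cells you collected.

2. If large cells survive, try a 100 µm strainer, a 130 µm nozzle at low pressure and wider scatter gates, but expect low yields.

3. Otherwise, switch to nuclei from ventral cord. Cytoplasmic GFP is lost during isolation, so use Chat-Cre with a Sun1-GFP reporter. Single-nucleus sequencing then separates motor neurons from interneurons and preganglionic neurons.

4. For bulk RNA from your existing mice, my choice would be laser capture. Collect a few hundred large lamina IX somata per animal from fresh frozen cervical or lumbar enlargement, using a quick ethanol-based cresyl violet stain because GFP survives poorly in unfixed sections.

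Before making more libraries, check by qPCR that Mnx1 and Prph are enriched and Pax2 is depleted, since Chat cannot distinguish these populations.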